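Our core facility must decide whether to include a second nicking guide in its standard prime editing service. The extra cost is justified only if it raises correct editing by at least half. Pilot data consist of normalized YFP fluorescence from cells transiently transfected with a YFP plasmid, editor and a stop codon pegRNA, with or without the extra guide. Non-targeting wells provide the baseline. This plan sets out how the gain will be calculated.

The pilot cannot settle this decision, because its apparent gain may include dimming unrelated to edits. Nickase directed at YFP can lower the protein while leaving both sequence and mRNA abundance intact. An additional guide might change that background, distorting the comparison.

We will therefore run five matched groups in replicate. One receives editor and a non-targeting guide, two receive editor with either guide configuration, and two receive those same configurations with H840A nickase lacking reverse transcriptase. All will be sampled for protein and DNA after about two days.

The deciding quantity will come from deep amplicon sequencing. For each configuration, we will calculate the share of aligned reads bearing exactly the designed change, recording indels on their own. The extra guide meets our criterion if the two-guide share is at least 1.5 times the single-guide share.

As supporting evidence, each configuration's background will be calculated as 1 − (nickase signal/baseline signal), and its editing-associated loss as 1 − (editor signal/nickase signal). The latter has not been validated and will yield to sequencing in any disagreement.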